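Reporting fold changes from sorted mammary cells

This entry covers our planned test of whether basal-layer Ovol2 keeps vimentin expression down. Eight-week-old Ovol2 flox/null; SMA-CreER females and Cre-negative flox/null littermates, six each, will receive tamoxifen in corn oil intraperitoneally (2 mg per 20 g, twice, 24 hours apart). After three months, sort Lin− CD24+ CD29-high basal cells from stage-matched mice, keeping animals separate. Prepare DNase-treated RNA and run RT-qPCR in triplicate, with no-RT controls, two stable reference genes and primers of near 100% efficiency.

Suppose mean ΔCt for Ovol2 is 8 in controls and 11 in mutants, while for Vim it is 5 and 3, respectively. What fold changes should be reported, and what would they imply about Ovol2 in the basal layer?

With primers near 100% efficiency, each cycle represents a doubling, so expression relative to controls is 2^(−ΔΔCt). For Ovol2, ΔΔCt is 11 − 8 = 3, giving 0.125. For Vim, it is 3 − 5 = −2, giving 4. Average the technical triplicates first, calculate confidence intervals on the ΔCt scale with six animals per group, and then convert the limits to fold changes.

Three months is long enough to wonder whether cells that escaped recombination have repopulated the basal layer. If they had, however, Ovol2 would have returned towards the control level. It is at one eighth of that level in the same RNA used to measure Vim. Since escapers and control cells each carry one functional allele, this suggests that roughly one cell in eight remains undeleted, assuming similar expression per cell. Such a minority would slightly dilute the Vim increase without changing its interpretation.

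Report Ovol2 at 0.125 times control, an eightfold or 87.5% reduction, and Vim at four times control, both relative to Cre-negative flox/null littermates. Ovol2 depletion has persisted for three months, and the result supports the conclusion that Ovol2 normally keeps vimentin mRNA down in the basal layer, whether directly or indirectly.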